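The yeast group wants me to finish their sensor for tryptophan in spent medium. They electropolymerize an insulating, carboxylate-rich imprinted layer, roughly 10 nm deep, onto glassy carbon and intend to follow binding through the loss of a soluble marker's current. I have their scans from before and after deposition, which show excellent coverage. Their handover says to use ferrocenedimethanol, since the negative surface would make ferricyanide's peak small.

Their reason for rejecting ferricyanide is my reason to try it. For captured tryptophan to register, the layer must remain an obstacle after the template leaves. At this thickness, extraction could give ferrocenedimethanol nearly unrestricted electron transfer, producing a handsome peak that ignores binding. Coverage scans cannot reveal that.

I'll follow each marker through four states: bare, coated, extracted and rebound. Ferricyanide goes in at 10 mM in pH 7.4 phosphate buffer. I'm looking for an extracted current, I₀, that comes back appreciably while falling well short of the uncoated value. Then I'll rinse, stir in marker-free tryptophan until the response settles, rinse with the same water volume and record I. Layers made without template get identical treatment.

I'll keep whichever marker gives a large (I₀ − I)/I₀ and the clearest separation from those controls. I expect ferricyanide, but its advantage is known from only one imprinted system. Calibration on fresh films, spiked medium and checks against other aromatic amino acids can follow once I know binding is visible.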